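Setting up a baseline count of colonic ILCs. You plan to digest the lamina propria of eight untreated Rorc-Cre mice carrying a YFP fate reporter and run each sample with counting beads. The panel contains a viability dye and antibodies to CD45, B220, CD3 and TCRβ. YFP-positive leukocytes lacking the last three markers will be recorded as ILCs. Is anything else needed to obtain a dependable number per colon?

Problem: This panel overcounts. T cells also carry the YFP label, and some pass both CD3 and TCRβ exclusion. They can supply nearly half of the colonic gate, roughly doubling the count. They are recognisable by their CD5.

Remedy: Add anti-CD5 in a channel of its own. Select live, single, CD45-positive cells that lack B220, CD3 and TCRβ and express YFP, then plot CD5. Place the cutoff using a fluorescence-minus-one control and the T cells in the same sample. For each mouse, record the CD5-positive fraction, f, and multiply the bead-based count by (1 − f). This treats every CD5-positive event as a contaminant and the remainder as ILCs.

Changing reagents: If dim staining or gate position is what admits these cells, a better panel may shrink the leak, whereas if activation has reduced their surface receptor, they may persist despite good staining. CD5 exclusion removes them in both cases.

Action: Add the antibody before processing the first colon, and enter only CD5-negative cells in the ILC total.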